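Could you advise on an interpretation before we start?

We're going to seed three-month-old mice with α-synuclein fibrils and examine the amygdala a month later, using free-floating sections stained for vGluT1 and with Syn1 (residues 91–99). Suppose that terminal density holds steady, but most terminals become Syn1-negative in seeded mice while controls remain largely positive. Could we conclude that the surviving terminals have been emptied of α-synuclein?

Not from that alone. You would be equating failure to detect one small part of a molecule with absence of the whole, in a sample where molecules are clumping together. Clumping can tuck that part away. A protein's lipid anchor is detected by its pull into detergent, yet some aggregated protein looks anchorless until it is unfolded, probably because the anchor was buried.

Your equivalent of the anchor is residues 91–99, right beside the fibril core. Aggregation may conceal them and imitate depletion, so you could be describing partial loss as complete.

Confirm the loss with Syn9027, which binds far away at 130–140, on adjacent sections from every animal. Hold each antibody's own threshold constant across groups, and give both estimates, intensity first. The evidence is slight, but expect broadly similar dimming, with many more terminals remaining positive at the C-terminus. If so, conclude that terminals are depleted but mostly retain some protein, and treat the additional Syn1 negatives as possibly masked.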